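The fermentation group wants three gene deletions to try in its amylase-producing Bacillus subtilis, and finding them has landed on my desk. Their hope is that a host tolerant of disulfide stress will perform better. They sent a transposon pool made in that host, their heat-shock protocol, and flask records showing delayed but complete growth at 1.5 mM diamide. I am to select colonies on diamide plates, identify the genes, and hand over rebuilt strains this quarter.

All three deletions depend on my getting colonies, and the flask records cannot tell me which plates will allow that. Diamide reacts with thiols, so a whole culture probably removes it and carries on. A cell alone on agar has fresh diamide diffusing toward it. Using 1.5 mM could put me about ten times too high.

My first job is a fresh agar series at 0, 40, 75, 150, 225 and 300 µM, with the screen's own antibiotic, heat shock and plating density. The first two may add stress themselves, and I cannot assume otherwise. I need close spacing because a twofold error can mean satellites on one side and bare agar on the other. I will scale up whichever dose leaves discrete colonies without satellites at 40 hours. If only the zero plate grows, I will move the series down.

Afterward I can retest each pick against the parent in broth, map the faster ones, and check clean deletions at several doses. I should rebuild more than three, since some may not hold up. Amylase output will need its own test, because diamide tolerance does not establish better production.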